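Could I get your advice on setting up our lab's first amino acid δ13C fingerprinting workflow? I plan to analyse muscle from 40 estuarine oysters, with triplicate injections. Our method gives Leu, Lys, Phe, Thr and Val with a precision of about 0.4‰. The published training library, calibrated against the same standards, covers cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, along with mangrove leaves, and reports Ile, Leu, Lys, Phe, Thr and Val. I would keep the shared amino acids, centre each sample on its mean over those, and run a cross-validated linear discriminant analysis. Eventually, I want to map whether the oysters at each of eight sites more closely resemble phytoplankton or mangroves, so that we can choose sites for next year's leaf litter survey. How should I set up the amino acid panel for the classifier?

The natural panel is the five amino acids measured in both datasets: Leu, Lys, Phe, Thr and Val. The question is whether anything makes that choice misleading.

Losing Ile could remove some discriminating power, but it cannot contribute without oyster measurements, and cross-validation on the reduced library will show whether the remainder suffices. It would cause bias only if the library stayed centred on six amino acids while the oysters were centred on five. Recentring both on the shared set avoids that.

Oyster metabolism could distort the fingerprint, but all five are essential amino acids, whose carbon skeletons generally pass into tissue with little isotopic change. An offset between laboratories is addressed by the common standards, and centring removes any shift shared by all five. A precision of 0.4‰ is small beside the differences of several per mil typically expected between algal and vascular plant patterns.

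Unrepresented foods, such as bacteria, would matter if the aim were to estimate diet proportions. The stated aim is relative resemblance to two sources to guide a survey, and the library covers both, with four phytoplankton groups represented.

Centring does have one mathematical consequence. The five values sum to zero, so only four are independent and their covariance matrix is singular. Omitting any one column after centring resolves this without losing information.

The proposed panel is therefore the right one. Average the triplicate injections for each oyster, centre every oyster and library sample on Leu, Lys, Phe, Thr and Val, and enter four of the centred values. Train on phytoplankton versus mangrove with equal priors, keeping replicates of the same culture or plant together during cross-validation. Map each site's mean discriminant score and its spread among oysters.

Good separation of the sources is likely, although whether the sites differ is much less certain. The one precaution is to read the scores as resemblance, rather than as the percentage of diet supplied by mangroves.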